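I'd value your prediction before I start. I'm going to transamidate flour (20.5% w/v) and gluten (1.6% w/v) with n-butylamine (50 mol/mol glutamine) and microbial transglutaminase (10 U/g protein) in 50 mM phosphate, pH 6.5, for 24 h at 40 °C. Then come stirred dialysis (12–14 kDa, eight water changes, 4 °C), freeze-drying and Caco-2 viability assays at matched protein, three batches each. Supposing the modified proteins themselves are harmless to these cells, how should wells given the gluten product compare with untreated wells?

Let's follow the butylamine first, since carry-over could harm the cells. Gluten at 16 g/L supplies roughly 35 mM glutamine, so we start near 2 M amine. It is small, water-soluble and mostly protonated. Even if each water change achieves only fivefold dilution, eight leave about 5 μM, whereas we would expect toxicity around the millimolar range. Gluten clumps slow diffusion and its few carboxylates can retain some butylammonium, but even a rough 0.1 mmol/g gives only 0.1 mM at a dose of 1 mg/mL.

That much amine would overwhelm 50 mM phosphate if added as free base, so we need to confirm pH 6.5 before adding enzyme. Missing this would spoil the modification, though the excess base would still dialyse away.

What else reaches the wells? Phosphate leaves during dialysis, and the ammonia released by the reaction goes with it. Transglutaminase stays in the bag, but at that dose we have at most 0.01 U/mL, too little to expect any injury.

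So, with harmless modified proteins, we should see viability in the gluten wells close to that of untreated wells, around 100% within normal assay scatter, for all three batches.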